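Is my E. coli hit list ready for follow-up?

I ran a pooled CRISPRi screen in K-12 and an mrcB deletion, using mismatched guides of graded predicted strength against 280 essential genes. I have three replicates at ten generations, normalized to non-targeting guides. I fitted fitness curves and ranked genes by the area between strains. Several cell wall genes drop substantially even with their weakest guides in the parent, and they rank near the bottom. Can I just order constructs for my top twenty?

Those cell wall genes that drop with weak guides in the parent deserve another look. Their medium and strong guides probably hit the fitness floor in both strains, leaving only the weak guides to show any extra sensitivity. A gap of one log2 unit over a tenth of the range averages just 0.1, so a low area rank cannot clear them.

Before ordering, scale strength from 0 to 1 and refit without forcing curves through the origin. Allow negative midpoints and keep flat, depleted curves. For every gene, calculate f_deletion(0) − f_parent(0), the difference in fitted fitness at zero predicted strength. A negative value means knockdown hurts the deletion more.

Get 95% intervals for this score and for area from a paired bootstrap that includes replicate variation. Report every gene for which either interval excludes zero, however poor its area rank.

For the additions, check that several weak guides agree and have counts above the detection limit. Then retest individually with weak, strong and non-targeting guides. The weak guide should separate your strains, while the strong one should impair both.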